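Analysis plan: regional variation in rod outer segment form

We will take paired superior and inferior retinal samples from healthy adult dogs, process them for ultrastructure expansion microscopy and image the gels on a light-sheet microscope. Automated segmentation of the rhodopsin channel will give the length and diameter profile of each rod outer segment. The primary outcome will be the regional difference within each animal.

Every eyecup will be fixed for 3 hours in 4% paraformaldehyde, then 24 hours in 2%, before any punching or peeling. The 15-minute fixation used for mice leaves adult dog outer segments severely damaged and unevenly swollen after expansion, which neither pairing nor light-sheet imaging can repair. The longer schedule preserves them better while retaining roughly fourfold expansion. Whether the damage occurs during dissection or gel processing is unsettled, and this order covers both. Only tissue fixed fully before dissection will enter the primary analysis.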